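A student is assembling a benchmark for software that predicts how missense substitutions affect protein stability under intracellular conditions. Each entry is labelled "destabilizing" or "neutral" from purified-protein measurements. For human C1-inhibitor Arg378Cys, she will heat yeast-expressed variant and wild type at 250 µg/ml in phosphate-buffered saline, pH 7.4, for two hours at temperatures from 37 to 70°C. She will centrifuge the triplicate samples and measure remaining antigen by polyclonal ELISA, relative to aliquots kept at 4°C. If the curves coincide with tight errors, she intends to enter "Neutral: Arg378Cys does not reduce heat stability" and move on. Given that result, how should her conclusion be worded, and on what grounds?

Heating a protein and measuring what stays soluble works best when the native fold is the most stable state, losing it leads to precipitation, and the buffer reasonably represents the setting of interest. I need to see how much of that holds for C1-inhibitor.

It is a serpin, so its active fold is metastable. Heating can drive it into polymers or a latent form, and a two-hour incubation reports irreversible conversion rather than equilibrium stability. Latent monomers and small oligomers can survive centrifugation and still bind polyclonal antibodies. Matching curves could therefore conceal different amounts of native protein. Normalizing to the 4°C aliquots also hides any conversion that happened beforehand.

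Some other worries matter less. Yeast glycosylation differs from human, but both proteins share the host. One substitution is unlikely to disturb polyclonal recognition much, and each protein has its own reference. Tight triplicates make noise a poor explanation, provided the curves actually fall within the range tested. I would believe the measurement.

The benchmark, though, concerns conditions inside cells. This protein folds in the endoplasmic reticulum, amid macromolecules hundreds of times more concentrated than her 0.25 mg/ml. For a simple two-state folder, I might expect crowding to affect variant and wild type similarly. For a serpin, folding competes with self-association, which crowding favours, so a difference invisible in dilute saline could matter there. The new cysteine could also form incorrect disulfides during folding, and purification may select the molecules that escaped. None of this shows that the variant is destabilized, but a neutral label could penalize software for a correct prediction.

She should write: “Arg378Cys showed no detectable difference from wild type in soluble antigen remaining after two hours at 37–70°C (yeast-expressed protein, 250 µg/ml, PBS, pH 7.4); intracellular stability undetermined.” She should leave it out of the scored benchmark. I am confident this assay cannot justify “neutral”, although misfolding or polymerization inside cells remains only a risk.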